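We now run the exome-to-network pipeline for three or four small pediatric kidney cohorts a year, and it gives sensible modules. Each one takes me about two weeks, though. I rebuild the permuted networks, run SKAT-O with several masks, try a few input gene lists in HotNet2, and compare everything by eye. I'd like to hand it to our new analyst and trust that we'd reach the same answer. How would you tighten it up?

I'd fix the decisions in a one-page protocol first, since choosing lists and comparing by eye is where you two would diverge. Use one primary mask, such as loss-of-function plus damaging missense below 0.1% frequency, or combine your masks with ACAT. Specify the delta rule, significance threshold and QC stopping points.

Give HotNet2 -log10 p-values only for network genes with FDR below 0.5, or the top 20 if fewer pass, as is usual. Stricter cutoffs lose power or won't run, and longer lists add false positives. Twenty isn't a proven optimum, so check it once with shuffled case-control labels.

Build the permuted networks once per network version and beta, then reuse them, as they don't depend on the cohort. Put everything in Snakemake or Nextflow with a pinned container, fixed seeds and an automatic report showing QQ plots, carrier counts and module overlap across sensitivity runs and all four deltas. Flag modules that depend on one patient.

For the handover, analyze an old cohort independently. Wherever you disagree, the protocol needs another rule.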